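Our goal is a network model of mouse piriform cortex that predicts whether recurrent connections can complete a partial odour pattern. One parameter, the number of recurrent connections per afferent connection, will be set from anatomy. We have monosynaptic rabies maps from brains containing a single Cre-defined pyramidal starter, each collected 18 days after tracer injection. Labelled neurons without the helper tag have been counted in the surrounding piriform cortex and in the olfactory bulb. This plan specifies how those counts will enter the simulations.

Feeding in the raw piriform-to-bulb ratio would make the model too recurrent and could produce pattern completion that the anatomy does not support. Trace TVA expression without Cre lets tracer enter cells around the injection, adding false inputs on the scale of one starter's true local count. The bulb gains none.

Before simulating, we will therefore process several no-Cre brains with the same viral stocks, doses, targeting, sampling and 18-day interval, checking that their bulbs are unlabelled.

The parameter will be (mean piriform count − mean control piriform count)/mean bulb count. We will bootstrap both sets of animals and carry that uncertainty through the model. Brains at or below background will stay in, and a negative final estimate will be reported as such but simulated as zero.

We will then rerun the model after subtracting the highest control count from each piriform count. Pattern completion will count as supported only if it persists. Because that maximum is no strict ceiling and tracing may sample the two pathways unequally, we will also explore a wider parameter range.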